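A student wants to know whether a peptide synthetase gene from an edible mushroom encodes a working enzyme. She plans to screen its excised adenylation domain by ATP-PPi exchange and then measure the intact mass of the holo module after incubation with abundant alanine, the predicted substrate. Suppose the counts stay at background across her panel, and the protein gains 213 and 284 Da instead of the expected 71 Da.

Exchange counts come from reversal of adenylation, while a mass shift sums everything attached to the protein.

Question 1. Do these results show a faulty enzyme?

No. A functional fungal glycine-activating module gives no exchange signal and, with excess substrate, attaches several residues. That makes both effects worth testing in her alanine module, whose shifts match three and four residues of 71 Da.

Question 2. How should she identify the substrate?

She should use hydroxylamine trapping, which needs only the forward reaction. Each candidate, at 5 mM, is incubated with 10 µM enzyme, 10 mM ATP, 15 mM MgCl2 and 150 mM hydroxylamine in Tris at pH 8.0 for 16 h at 30 °C. She adds one volume of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, centrifuges, and reads at 540 nm against blanks.

Question 3. How should she confirm loading?

She should give 100 µM holo protein 200 µM each of alanine and ATP, with magnesium, for 10 min at 25 °C. Because this understates chain building, she also runs 1 mM alanine with 5 mM ATP. Chain building predicts mainly +71 Da in the limited reaction. On seeing that and a trapping signal, she should report a working alanine-activating enzyme.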